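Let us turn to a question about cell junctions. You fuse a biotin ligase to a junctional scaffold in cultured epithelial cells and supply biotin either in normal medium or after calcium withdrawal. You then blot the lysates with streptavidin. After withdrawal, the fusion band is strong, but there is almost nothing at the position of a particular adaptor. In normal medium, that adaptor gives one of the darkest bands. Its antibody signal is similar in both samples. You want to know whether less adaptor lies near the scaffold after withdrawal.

Before interpreting a missing band, recall what produces one. Signal is roughly the amount of protein near the ligase, multiplied by a proximity factor, multiplied by the protein's ability to accept biotin. Some proteins are such poor acceptors that they stay faint right beside a working enzyme. That is a concern when no nearby ligase has ever labeled the protein well, and you would test it by making that protein the bait.

Now look at the normal medium. This same ligase labels this same adaptor heavily. The adaptor is plainly a good substrate, and we need no new construct to establish that. We can proceed with the ordinary comparison.

First, run ligase-only cells under both conditions, so that you can recognize naturally biotinylated proteins and nonspecific labeling.

Second, confirm the band's identity. Cut a broad blot of each sample into strips, probe one with streptavidin and another with the adaptor antibody, and line them up again.

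Third, check that the comparison is fair. Use equal loading, equal labeling times and exposures that are not saturated. The strong fusion band tells you that the enzyme still works after withdrawal, and the antibody tells you that the adaptor has not disappeared.

Fourth, repeat with independent cultures, comparing the adaptor's signal above background between conditions. You are comparing one protein with itself, so differences in how well different proteins take up biotin do not enter into it.

Fifth, stain the cells for the fusion and the adaptor to see which has moved, because the blot cannot tell you that.

If the loss holds up, take the usual reading: the result supports less adaptor being within roughly 10 nm of the ligase after calcium withdrawal. Keep the claim at that level, since band strength gives you neither a measured distance nor proof that the two proteins ever bound directly.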